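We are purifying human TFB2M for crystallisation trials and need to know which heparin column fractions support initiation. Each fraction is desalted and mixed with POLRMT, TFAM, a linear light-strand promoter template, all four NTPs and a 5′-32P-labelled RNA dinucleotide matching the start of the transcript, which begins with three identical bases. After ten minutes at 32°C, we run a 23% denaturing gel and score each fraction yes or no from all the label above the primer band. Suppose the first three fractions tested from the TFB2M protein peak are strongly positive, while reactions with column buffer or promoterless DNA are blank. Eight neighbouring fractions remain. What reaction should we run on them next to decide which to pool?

The label is on the dinucleotide, so anything that lengthens that primer can score as positive. This includes full transcripts, abortive products and chains made by slipping on the three identical starting bases. The question is whether any of these would make you pool the wrong fractions.

Slippage could produce a strong signal without the polymerase ever leaving the promoter. That would matter if you were measuring productive transcription. But TFB2M helps open the promoter and position the first nucleotides, and both slippage and abortive synthesis at the start site depend on those steps. For a yes or no on initiation, they are legitimate signal.

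Could POLRMT and TFAM be extending the primer unaided? The column buffer reaction contains both and is blank. A contaminating tailing enzyme, or a polymerase working from DNA ends, should also act with promoterless DNA, and that is blank too. Protein merely holding the primer should let go in a denaturing gel. Salt from the gradient could hide activity in later fractions, but you desalt each one.

A host RNA polymerase recognising something in the promoter fragment remains conceivable. However, it would have to accompany the TFB2M peak, accept your primer and ignore the control DNA, which is much less plausible than TFB2M doing its usual job.

Strong positives may also saturate the assay, so a shoulder fraction could look as good as the peak. That prevents ranking their activity, but you only need to know which ones work. A run-off assay would add a requirement for promoter escape without being likely to change the pool.

Run the same reaction on the remaining eight fractions and score it the same way. Carry one known positive alongside them so that a blank is interpretable, and look at the active fractions on a stained protein gel before pooling, leaving out dirty shoulders because crystallisation also demands purity. Given the two blanks you already have, I am quite confident that this assay is identifying the fractions containing functional TFB2M.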